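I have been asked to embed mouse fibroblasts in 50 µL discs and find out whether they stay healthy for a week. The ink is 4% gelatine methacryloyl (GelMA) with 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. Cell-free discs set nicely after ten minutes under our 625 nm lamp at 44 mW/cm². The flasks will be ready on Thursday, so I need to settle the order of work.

Ordinarily I would mix warm, cure on the bench and hurry into warm medium. But a set disc can still hold most of its DMA unreacted, and DMA is far more toxic to warm cells. Even working quickly, I could lose half or more.

So the lamp, moulds and wash medium go to 4 °C first. I will dissolve the GelMA warm, cool the ink until it is just pipettable, add freshly harvested cells and cast promptly. After curing at 4 °C, each disc gets two ten-minute washes in 3 mL of equally cold medium. Only after another medium change does it go to 37 °C.

Cold slows curing and also sets gelatine physically, so a blank disc must first survive an hour at 37 °C. Chilling stiffens some GelMA recipes, so I will fix the chilling time and measure stiffness.

The evidence for protection is narrow, and cold washing has not been tested alone. I will stain on days 0, 1 and 7 beside bench-cured discs, measuring their stiffness too. A moderate day-one dip is acceptable if recovery and spreading follow.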